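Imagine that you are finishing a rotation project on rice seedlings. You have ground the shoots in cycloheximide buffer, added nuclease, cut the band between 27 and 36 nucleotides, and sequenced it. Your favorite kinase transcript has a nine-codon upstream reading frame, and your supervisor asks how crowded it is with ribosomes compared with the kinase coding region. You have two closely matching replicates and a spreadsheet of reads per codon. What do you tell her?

Those reads exist because ribosomes shield RNA from nuclease. With the A-site filled, they shield around 28 to 36 nucleotides. With it empty, they shield around 21 to 25, and that happens even in cycloheximide. You left those smaller pieces in the gel, in both replicates.

Where do they come from? They can cluster near starts, and one laboratory's work suggests stops and leaders too. Your nine codons fit all three descriptions. So give her the ratio, name the band, and say that the truth is probably higher, perhaps by very little.

Then check, because laboratories differ and nobody has directly tested this bias. Short pieces are usually scarce, but be prepared for anything up to about half. Cut from 20 to 38 next time. Make sure the short reads keep the triplet rhythm and line up with the long ones at their 5′ ends around stop codons. Now work out upstream density over kinase density twice, first with long reads and then with both classes. The gap tells you what your original band cost you.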